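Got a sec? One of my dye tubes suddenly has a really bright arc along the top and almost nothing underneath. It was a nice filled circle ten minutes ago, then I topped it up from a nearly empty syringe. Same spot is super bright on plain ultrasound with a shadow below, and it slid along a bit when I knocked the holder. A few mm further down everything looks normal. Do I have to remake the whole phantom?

No, that's almost certainly an air bubble from the nearly empty syringe. Air reflects nearly all the sound, giving the bright arc and shadow, and it moves when knocked.

- Open the outlet, tilt that end up and tap the tube to walk the bubble out.
- If it sticks, fill a syringe with the same dye, expel the air and slowly flush a few tube volumes through.
- Seal both ends and check on ultrasound that the shadow has gone, then repeat any scans taken since topping up.

If you're out of dye, just image the normal stretch, well clear of the bubble. Next time, connect with a bead of liquid on the syringe tip and stop before it empties.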